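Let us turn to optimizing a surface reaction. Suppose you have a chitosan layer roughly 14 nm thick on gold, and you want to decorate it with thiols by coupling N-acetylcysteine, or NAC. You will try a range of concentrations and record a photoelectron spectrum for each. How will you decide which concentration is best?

You will be tempted by the biggest sulfur signal. But at 12–20 mg/mL the film thins, and about half the sulfur sits on gold. Most likely, part of your coating has gone. At 8 mg/mL it thins with no sulfur jump to warn you.

So measure thickness by ellipsometry against a film that saw only buffer. Throw out anything thinner, anything with the gold-bound sulfur peak at 162 eV, and anything showing clearly increased gold. Only then compare free thiol at 164–165 eV. Begin your own work at 4 mg/mL and pH 6.5.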